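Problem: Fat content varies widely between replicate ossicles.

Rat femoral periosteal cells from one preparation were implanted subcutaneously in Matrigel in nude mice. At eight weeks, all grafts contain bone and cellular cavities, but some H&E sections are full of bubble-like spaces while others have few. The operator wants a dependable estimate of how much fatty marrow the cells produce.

Possible cause: The score may include unresorbed gel, which can mimic adipocytes this late. Counting more H&E sections will not correct that error.

Main check: Immunostain for perilipin and apply Oil Red O to cryosections. If everything is already in paraffin, do perilipin now and freeze tissue at the next harvest, because embedded samples have lost their lipid. Treat a fat-containing control identically.

Interpretation:

- If spaces have perilipin borders and lipid staining agrees, count them as adipocytes. Confirm donor origin before attributing them to the implanted cells.
- If both stains are negative and the control works, exclude the spaces from the score. They are probably matrix, although the evidence is indirect.
- If the control fails, repeat the staining and leave the spaces unnamed.

Related check: Inflammatory cells can inflate the marrow score. Require sinusoids, megakaryocytes and several precursor lineages, as in native marrow, and seek lineage-negative, Sca-1-positive, c-Kit-positive cells in fresh grafts. Report qualifying cavities as marrow-like, because these features do not establish stem cell niche function.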